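Dear colleague,

A biochemist naturally assumes that if capturing one protein brings along another, capturing the second will bring along the first. Yet real members of a membrane complex often fail the return test, possibly because tags are hidden or subunits slip off. Make it compulsory, and you strike them from the list.

Modellers are caught out too. They judge a drug pocket by how many clusters of simulated probes settle there, using a minimum learned from soluble proteins. Many real pockets in membrane receptors fall short, probably because rival sites take a share. Both requirements were shaped by familiar examples, and penalise true cases for being different. That brings me to your proposal.

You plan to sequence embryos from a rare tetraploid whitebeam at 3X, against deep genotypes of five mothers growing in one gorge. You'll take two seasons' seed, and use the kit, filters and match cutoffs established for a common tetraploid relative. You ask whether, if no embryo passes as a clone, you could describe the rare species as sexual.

Your criterion would also be judging a kind of case it wasn't built on, where even true positives might be unable to meet it. The common whitebeam stands where the soluble proteins did, and any rare clones would be the subunits struck off. You might recommend managing for cross-pollination in trees that mostly copy themselves.

The resemblance is only one of logic, but there is a warning closer to home. Some apple genotypes mismatch their own DNA enough to look outcrossed, despite sharing ploidy, coverage and kit with unaffected relatives. No one knows why, and whitebeams need their own check. Please run one to three 3X replicates of each mother with her embryos, and plot their scores tree by tree. Should they sit below the common species' controls, fit separate fifth-percentile cutoffs. Until those replicates are in, record any wholly failing family as unclassified.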